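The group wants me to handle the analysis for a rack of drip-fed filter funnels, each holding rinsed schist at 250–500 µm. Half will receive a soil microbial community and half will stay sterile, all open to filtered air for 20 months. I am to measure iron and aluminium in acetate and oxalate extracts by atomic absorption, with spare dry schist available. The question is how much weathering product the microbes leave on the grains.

I can't use the dry schist as a fixed baseline. Schist of this size yields more before prolonged leaching than after, so subtraction can go negative. Fresh fracture surfaces might account for the excess.

I'll look for that decline in our batch, extracting triplicates with reagent blanks on day zero, some months in and at takedown. If it's there, I'll begin by trying inoculated minus sterile funnels of equal age. I'll tell the group to expect a relative microbial effect on extractable iron and aluminium, rather than a mass of weathering product.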